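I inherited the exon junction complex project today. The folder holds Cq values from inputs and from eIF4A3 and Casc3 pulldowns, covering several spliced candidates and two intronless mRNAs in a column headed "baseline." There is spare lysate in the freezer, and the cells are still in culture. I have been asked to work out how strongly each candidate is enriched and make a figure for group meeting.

Can I trust that baseline? Both proteins crosslink weakly to intronless messages, so dividing by those could shrink every enrichment. I need each amplicon's own background. I'll split lysate into input, specific IP, and matched IgG IP, then plot specific percent input over IgG percent input, transcript by transcript. The intronless pair become test RNAs. They could still be clean, given how mixed other labs' experience is, but I'll call them negative only if they track IgG and hold steady after confirmed depletion of the protein.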